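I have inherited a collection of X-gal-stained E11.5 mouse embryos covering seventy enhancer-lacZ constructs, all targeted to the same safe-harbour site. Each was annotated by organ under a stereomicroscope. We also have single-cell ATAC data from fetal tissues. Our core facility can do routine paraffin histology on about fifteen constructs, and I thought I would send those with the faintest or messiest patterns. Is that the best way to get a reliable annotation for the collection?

Choosing only doubtful patterns would leave out the convincing "heart-only" embryos whose livers are also active. The liver's own colour and its position just under the heart are the likely, though untested, reasons such staining gets overlooked.

Spend your places on heart-positive or liver-accessible enhancers. For each element, take the strongest overlapping ATAC peak, depth-normalise, log-transform and z-score across cell types. Flag those peaking in a liver population, counting erythroblasts. Accessibility predicts activity only modestly, so use it just to choose specimens.

Next, change the histology order, because routine processing uses xylene and may strip the stain. Request xylene-free handling throughout. Starting from 70% ethanol, specify 20-minute baths of 80%, 95% and three of 100% ethanol, followed by 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol.

Ask for 5 µm sections spanning both organs, viewed without counterstain and with haematoxylin and eosin. Check that known staining survived. A positive liver needs intracellular blue on two or more sections, absent from nontransgenic tissue, in two independent targeted embryos. Uncut liver negatives remain "not detected in whole mount".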